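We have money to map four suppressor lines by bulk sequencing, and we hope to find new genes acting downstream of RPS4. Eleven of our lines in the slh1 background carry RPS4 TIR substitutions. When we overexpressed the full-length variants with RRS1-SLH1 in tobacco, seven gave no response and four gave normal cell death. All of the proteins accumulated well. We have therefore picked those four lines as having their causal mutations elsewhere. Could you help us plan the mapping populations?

First confirm that those lines have working RPS4, or you may spend the budget mapping back to it. A defective TIR domain can still support death in an overexpressed receptor pair.

Clone the four substitutions into RPS4 residues 1–250 fused to C-terminal GFP. Express each alone in Nicotiana tabacum, with the wild-type fragment and free GFP on the same leaf. Blot before collapse and score around day three. Any variant that accumulates normally but repeatedly kills less tissue is impaired, whatever the full-length protein did, so put its mapping on hold. Lines active in both formats are your best prospects.

It is not well established whether the fragment also flags tolerated changes, so add a neutral variant if possible and cross all four lines to rrs1 and rrs1 rps4 knockouts. Stunted, defense-expressing offspring from the former and healthy offspring from the latter identify RPS4 as the cause.

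For the lines that remain, backcross to the unmutagenized parent, self the F1, and sequence pooled suppressed F2 plants alongside that parent.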